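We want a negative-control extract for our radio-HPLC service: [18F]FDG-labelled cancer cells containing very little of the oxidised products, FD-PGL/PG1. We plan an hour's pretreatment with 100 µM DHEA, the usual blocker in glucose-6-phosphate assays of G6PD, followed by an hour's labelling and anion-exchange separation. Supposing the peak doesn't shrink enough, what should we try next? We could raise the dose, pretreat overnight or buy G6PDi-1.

Best answer: All three fallbacks share an assumption, which is that whatever stops an enzyme handling its normal substrate will also stop it handling a modified one.

When that assumption fails, a stronger or cleaner inhibitor may just repeat the disappointment. A bound drug can affect related molecules differently, and a treated cell may take in more precursor or clear less product.

Your blank depends on suppressing oxidation of FDG-6-phosphate, which the usual assay never examines. You could spend several tracer deliveries making a "negative" control with a bigger peak than untreated cells have.

Both DHEA and G6PDi-1 can push FD-PGL/PG1 and uptake upwards, despite inhibiting glucose-6-phosphate oxidation. DHEA can even bring out weak FDG-6-phosphate oxidation in lysates, so the substrate may be what matters, though this is unproven. Other groups' results are mixed, and you should check your own cells.

I would try removing the protein next. G6PD knockdown can cut the peak by about 70%, giving you a low control though not an empty one, whereas knockdown of the related enzyme H6PD may leave it almost intact. Set up each separately, immunoblot both proteins, and label at about 72 hours in 1 g/L glucose. Before spending more on any drug, test it in lysate against 30 mM FDG-6-phosphate with 0.6 mM NADP+, beside the same reaction on glucose-6-phosphate and drug-free controls. Adopt the knockdown extract once you have seen its peak fall, confirming the peak's identity with an enzymatically prepared standard.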